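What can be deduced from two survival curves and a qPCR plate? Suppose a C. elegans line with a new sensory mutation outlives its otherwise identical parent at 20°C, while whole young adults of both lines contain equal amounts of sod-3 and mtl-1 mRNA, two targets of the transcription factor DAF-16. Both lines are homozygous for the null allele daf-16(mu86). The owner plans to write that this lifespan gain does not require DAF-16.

Both lines lack functional DAF-16, which settles the deduction. Level reporters can mislead when the factor is present: daf-10(m79) sensory mutants at 20°C need it for most of their added life without raising these mRNAs in whole young adults.

Here, the parent's lifespan is L, and the new mutation multiplies it by k. Dividing the two lifespans gives kL/L = k, measured entirely without DAF-16. Any k reliably above 1 is therefore a gain that needs no DAF-16 activity, in any tissue or at any age. Write the conclusion as planned.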